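An electrode placed on hippocampal neurons of a conditional knockout mouse may find many with no NMDA receptor current, although the animal learns normally. Possibly the neurons that keep their receptors can carry the tasks. The general point is that performance may establish only that some modest minimum has been met.

**Worked case**

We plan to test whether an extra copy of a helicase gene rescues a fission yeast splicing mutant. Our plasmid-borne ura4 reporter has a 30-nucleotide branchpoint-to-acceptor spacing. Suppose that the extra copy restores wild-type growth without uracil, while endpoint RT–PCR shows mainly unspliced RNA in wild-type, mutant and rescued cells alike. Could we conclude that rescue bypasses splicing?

This argument sets a functional success against a missing product, although success may require less product than can be seen. Growth is the counterpart of learning, and a few spliced transcripts are the working neurons. The electrode finds those neurons, however, whereas this gel misses the transcripts even in wild type. A real recovery of splicing could thus be mistaken for a bypass.

No conclusion follows until the RNA assay has a reporter suited to its own, higher range. Retain the weak construct for growth, and try spacings of 12, 16 and 21 nucleotides. Select an intermediate one giving plentiful spliced product in wild type and distinctly less in the mutant, although both may grow. Then test whether the extra helicase copy raises that product.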